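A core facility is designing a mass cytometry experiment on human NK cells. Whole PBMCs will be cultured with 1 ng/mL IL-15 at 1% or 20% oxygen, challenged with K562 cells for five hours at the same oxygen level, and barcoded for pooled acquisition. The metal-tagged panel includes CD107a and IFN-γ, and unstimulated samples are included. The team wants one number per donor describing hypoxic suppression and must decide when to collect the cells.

Start from what the instrument counts. Let w(k) be the fraction of NK cells that have divided k times, and p(k) their IFN-γ-positive fraction after background subtraction. Each culture's response is Σ w(k)p(k).

Hypoxic cells barely divide, so their response is approximately that of undivided cells, H. The hypoxia/normoxia ratio is therefore:

R ≈ H / Σ w(k)p(k), with the sum taken over the normoxic culture.

Early on, most control cells are undivided, so R mainly reflects suppression. Later, they shift into generations with lower p(k). The denominator falls, and R can exceed 1 without H improving. Metal tags and barcoding leave this arithmetic unchanged.

It follows that you should collect whole PBMCs on day 3 and report both arms alongside R. Waiting until day 7 tends to reverse the IFN-γ difference. CD107a also equalizes, which this model explains less well, while killing stays impaired and needs its own assay.

The model is plausible but unproven. Pilot both days with dye-labelled cells on a fluorescence cytometer, checking whether the reversal shrinks at equal k.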